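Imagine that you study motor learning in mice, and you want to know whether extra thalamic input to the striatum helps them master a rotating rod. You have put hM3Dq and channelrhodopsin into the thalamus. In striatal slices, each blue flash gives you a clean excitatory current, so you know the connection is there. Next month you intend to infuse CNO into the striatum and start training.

Stay at the rig a little longer. A receptor that excites the cell body can reduce output at the terminal. For rat ventromedial prefrontal synapses in amygdala slices, the working expectation is about a third less current. Support is limited and reports conflict, so your mouse synapse needs its own answer.

Use slices without thalamic cell bodies. Record five steady minutes, add 10 μM CNO, and average the last five minutes. Compute 100 × (CNO − baseline)/baseline and test both directions. You have an activation experiment only if currents rise while channelrhodopsin-only controls stay flat.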